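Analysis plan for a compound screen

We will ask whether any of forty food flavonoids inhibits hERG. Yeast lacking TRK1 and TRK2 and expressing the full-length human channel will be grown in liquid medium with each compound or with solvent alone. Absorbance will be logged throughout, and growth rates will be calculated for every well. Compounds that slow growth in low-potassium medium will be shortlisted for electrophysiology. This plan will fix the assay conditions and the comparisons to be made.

The KCl concentration will be set before any compound is analysed, because inhibition cannot be seen without rescue. At 1 mM, uninhibited hERG already looks inactive: it supports growth at 5 and 10 mM, but not below 2 mM. As this is based on one strain and findings differ between laboratories, we will verify it in our strain and medium.

Cells carrying hERG or empty vector will be pregrown at 100 mM KCl, washed thoroughly in pure water, and compared in replicate from 0 to 100 mM in inducing medium containing solvent. Their rates must be similar at 100 mM. We will adopt the concentration with the largest reproducible difference and no vector growth. A nonconducting mutant, matched for expression and surface localisation, must fail to rescue there.

These conditions are not established for detecting inhibitors, so we will check the response to a known blocker. Compounds will also be run at 100 mM to reveal general toxicity.

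Screening will proceed only if these controls pass. If hERG does not separate from both negative controls, we will check expression and use another functional assay.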